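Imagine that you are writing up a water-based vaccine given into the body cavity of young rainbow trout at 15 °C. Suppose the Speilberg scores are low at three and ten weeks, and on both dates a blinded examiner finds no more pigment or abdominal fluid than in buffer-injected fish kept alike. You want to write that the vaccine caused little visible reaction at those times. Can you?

Think about when a low score misleads us. The scale is mainly about adhesions, so it stays low at three weeks when trout commonly have pigment spots from plain Aeromonas salmonicida bacterin, or when most are distended with fluid from bacterin plus CpG. You miss those reactions by relying on the number alone. Our examiner, however, looked directly for pigment and fluid, early as well as late, and found no excess over controls. Your sentence therefore rests on the right observations. Go ahead and report little visible reaction at three and ten weeks.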